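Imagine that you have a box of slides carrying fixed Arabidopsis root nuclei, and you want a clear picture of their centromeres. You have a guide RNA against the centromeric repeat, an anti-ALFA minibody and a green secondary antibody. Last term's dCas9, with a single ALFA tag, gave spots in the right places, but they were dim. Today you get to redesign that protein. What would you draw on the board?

Most of you will draw three tags, or perhaps three on each side, because you worry about burdening the enzyme. But three adjacent tags are about as bright as one, possibly because antibodies are bulky and get in each other's way. Beyond three, the extra copies start to pay. Six in total roughly doubles the signal, and twelve roughly doubles it again. If you stop at three per side, you give up half your light.

So draw six tags, then dCas9, then six more, and finish with a histidine tag for purification. Join the ALFA copies with five-residue glycine-serine linkers, but do not expect those to brighten anything. The number of copies does the work.

Why not twelve per side? At that length the labelling gets weaker and the background gets worse.

We know this only for an abundant plant centromere repeat, so check your own protein. Put Atto550 on the tracrRNA, match protein concentrations, and compare green divided by red at the foci, after subtracting nuclear background from each colour.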